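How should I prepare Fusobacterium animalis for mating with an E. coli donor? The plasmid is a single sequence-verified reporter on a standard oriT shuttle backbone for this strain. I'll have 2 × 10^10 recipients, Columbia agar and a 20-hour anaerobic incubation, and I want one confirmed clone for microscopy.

Whenever transfer is rare, recipient preparation can decide whether enough events occur, and the helpful treatment depends on the organism. It matters when the expected yield falls near or below the number you need. Someone making a large F. animalis library would therefore try 12% ethanol for 15 minutes and a wash, which gives about fourfold more in one strain, where 42°C gives no significant gain.

Ethanol might raise your efficiency too, but you need just one clone. Even the untreated rate of 10^-8 to 10^-7 predicts 200 to 2,000 transconjugants from your cells, and quadrupling that would leave you picking the same single colony. Simply harvest at 3,500 × g for 5 minutes, wash in antibiotic-free medium, and mate. Then select, restreak and confirm your clone.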